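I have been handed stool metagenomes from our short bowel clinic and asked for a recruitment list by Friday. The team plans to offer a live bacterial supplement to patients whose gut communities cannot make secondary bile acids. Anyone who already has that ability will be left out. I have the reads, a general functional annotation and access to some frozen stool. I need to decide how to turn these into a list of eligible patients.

I could wrongly exclude the very patients we want. Even together, baiA, baiB, baiCD, baiF and baiH can appear without secondary bile acids, probably through homologs. I will therefore call capacity from baiE. Finding baiG or baiI adds support, but producers can lack them.

Before listing anyone as negative, I need adequate depth and references spanning Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. Simply loosening thresholds could admit baiE-like genes from outside complete operons. This rule lacks independent validation, so I will request bile acid measurements on the frozen stool.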